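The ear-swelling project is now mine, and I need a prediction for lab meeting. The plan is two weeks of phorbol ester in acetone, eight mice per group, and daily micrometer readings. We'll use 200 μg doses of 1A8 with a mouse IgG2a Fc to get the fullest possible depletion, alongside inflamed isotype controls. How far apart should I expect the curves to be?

I notice that I'm equating a thorough removal with a selective one. However completely one population goes, something else may increase, and if the two have overlapping effects, the gap between groups no longer measures what the missing cells did.

My gap could be the loss of neutrophil activity plus the activity of additional monocytes. Overlapping curves might then make me dismiss neutrophils unfairly, and separated curves wouldn't necessarily be their doing. I can't honestly predict a distance.

What I can tell the lab is that this antibody can abolish neutrophils while pushing monocytes up in blood and inflamed skin. Whether the Fc or the depth of depletion is responsible is unknown, as is any effect on swelling.

I'll therefore check for increases too, with absolute counts of both populations in serial bleeds and endpoint ears, gated without Ly6G. A monocyte rise will trigger a repeat with rat 1A8 and its own isotype. It removes fewer neutrophils, so I must verify substantial loss in the ear as well as unchanged monocytes. If the curves separate under both regimens, I'll credit neutrophils. If they separate only with the murinized antibody, I'll report the question as unresolved.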